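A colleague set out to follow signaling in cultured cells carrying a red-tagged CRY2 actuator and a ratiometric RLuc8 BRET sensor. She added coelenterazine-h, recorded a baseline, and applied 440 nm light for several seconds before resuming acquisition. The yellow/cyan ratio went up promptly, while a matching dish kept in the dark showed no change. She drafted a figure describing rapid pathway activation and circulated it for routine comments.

The figure cannot yet support that conclusion, because the stimulus alone can produce such a rise. Illumination around 440 nm temporarily weakens RLuc8/coelenterazine-h luminescence, and the disproportionate loss of cyan pushes the ratio upward. The effect wears off within about two minutes, and its mechanism remains uncertain. The dark dish was never exposed, so it cannot separate this from signaling.

She should repeat the experiment with one 100 ms flash at 490 nm, filtered to exclude the 440 nm region. This can activate CRY2 while sparing the reporter. After focusing on the red tag, she should find the minimum dose that reliably recruits it to the membrane, starting near 55 µW/cm².

The essential control is the sensor without CRY2, given both substrate and the same flash. A flat ratio there makes a response in the CRY2 cells credible.

If she must use 440 nm, she should minimize the dose, measure recovery in that control, and discard the affected frames. Brief, weak pulses may be harmless, but she needs to check on her own microscope.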